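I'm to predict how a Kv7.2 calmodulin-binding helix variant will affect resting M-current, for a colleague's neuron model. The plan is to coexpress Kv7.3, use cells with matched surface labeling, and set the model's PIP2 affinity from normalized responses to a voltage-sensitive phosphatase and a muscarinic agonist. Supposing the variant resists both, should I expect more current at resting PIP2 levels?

Trafficking would be everyone's first worry, but matched surface labeling takes care of channel number. What bothers me is that both inputs reach the parameter through one inference. If a perturbation breaks the link between a proxy and what it stands for, every proxy using that link goes astray at once. I remember that heme-starved red cell precursors lose two markers of immaturity while still looking immature, possibly because iron loading lowers both.

My two markers are responses to PIP2 loss, and the link is that holding current longer means binding better. A variant that took up and released the lipid slowly might break it. I would enter a high affinity and predict ample resting current, making the model neuron too quiet if the real channel is short of lipid.

So I can't expect more current on that evidence. Kv7 variants can resist both depletion routes yet need more PIP2, passing only about 40% of normal basal current. That is known for just one residue, so mine needs measuring.

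I'll record absolute density at +40 mV, with and without PIP5K to boost PIP2, at the same channel DNA amounts and subunit ratio. If basal current is low and the kinase closes the gap with wild type, the model gets a higher PIP2 requirement. Decay and recovery will be fitted separately, and I won't turn their ratio into a dissociation constant.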